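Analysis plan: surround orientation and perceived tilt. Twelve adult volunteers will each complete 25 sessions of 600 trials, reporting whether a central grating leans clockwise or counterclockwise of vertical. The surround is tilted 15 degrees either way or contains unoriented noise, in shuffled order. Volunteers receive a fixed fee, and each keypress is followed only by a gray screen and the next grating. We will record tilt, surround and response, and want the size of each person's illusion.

We will fit ordinary psychometric curves once collection is complete.

A schedule this long would be a concern if responses earned rewards or correctness feedback. Scoring against physical tilt puts most errors on one side for each surround, so observers can learn criteria that hide their illusion. The scoring boundary would then have to follow a running estimate of their perceptual shift. Our volunteers, however, are paid the same whatever they answer and never learn whether they were right. Nothing teaches them to compensate, so the task can run as designed.

For each person, we will fit all three surrounds together:

Pr(clockwise) = λ + (1 − 2λ)Φ((x − m_c)/S_c).

Here x is tilt, Φ the cumulative normal, λ the lapse rate, and m_c and S_c the midpoint and noise for surround c. The illusion is each tilted surround's midpoint minus the noise surround's midpoint, which removes any shared response preference. We will report the two directions separately, with 95% intervals obtained by resampling sessions.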